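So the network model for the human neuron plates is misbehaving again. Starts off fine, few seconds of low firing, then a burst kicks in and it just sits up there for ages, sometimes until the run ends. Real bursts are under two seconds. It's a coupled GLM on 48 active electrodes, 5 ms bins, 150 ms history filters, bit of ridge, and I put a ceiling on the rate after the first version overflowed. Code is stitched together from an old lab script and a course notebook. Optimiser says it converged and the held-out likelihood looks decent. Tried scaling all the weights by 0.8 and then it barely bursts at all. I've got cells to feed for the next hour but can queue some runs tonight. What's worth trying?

My best bet is that the model lacks slow adaptation. With 150 ms of history it can't track fatigue building over a burst, so excitation parks it at your ceiling. Scaling the weights also weakens ignition, and held-out likelihood misses the problem because it predicts from real history.

Before queuing anything, feed recorded spikes through the simulator and check that its rates match the fitter's. Stitched code can disagree on bin width, filter direction or lag. The ceiling should be in both, ideally as a smooth saturating link. Check the sampler too, since a negative binomial fit simulated as Poisson loses the low counts that help end bursts.

Tonight, run three refits. In the first, add each electrode's spike history filtered with exponentials of about 0.3, 1 and 3 seconds, with weights constrained to be suppressive. In the second, fit and simulate negative binomial counts, which matters if variance in bursts exceeds the predicted mean. The extra noise may shorten bursts, because large counts add little at the ceiling while a run of empty bins can collapse the feedback. In the third, combine them.

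Simulate each for ten minutes with five seeds, and choose on burst durations, intervals and time spent at the ceiling. If they all stick, add a slow population feedback term and try 10 times the ridge on the coupling weights alone.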